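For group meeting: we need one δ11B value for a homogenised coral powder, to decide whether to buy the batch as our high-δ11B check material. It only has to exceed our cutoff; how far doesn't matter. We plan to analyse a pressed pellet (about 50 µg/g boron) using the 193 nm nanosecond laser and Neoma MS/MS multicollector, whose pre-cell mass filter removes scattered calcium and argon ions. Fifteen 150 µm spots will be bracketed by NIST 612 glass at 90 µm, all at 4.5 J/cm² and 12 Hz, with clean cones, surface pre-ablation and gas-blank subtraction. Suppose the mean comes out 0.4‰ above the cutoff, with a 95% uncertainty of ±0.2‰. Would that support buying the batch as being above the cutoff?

The margin is 0.4‰ with an uncertainty of ±0.2‰, so a positive bias of just over 0.2‰ would undo the decision. If that interval comes from fifteen spots, it captures repeatability and pellet heterogeneity, but no offset common to all of them.

Pre-ablation deals with surface contamination, and clean cones and gas blanks address background. The mass filter removes scattered calcium and argon ions, which would otherwise inflate mass 10 and make the carbonate read low. With that gone, I can't count on it to make the result conservative.

The filter acts after the plasma, though, so it can't undo fractionation during ablation or ionisation. Bracketing corrects that only if glass and pellet behave alike. Fluence and repetition rate match, but spot size also controls how much material enters the plasma. The area ratio is (150/90)², about 2.8, and pressed carbonate may well ablate faster than glass. I therefore expect a substantially heavier, calcium-rich load during sample measurements, which can shift mass bias. Crater shape and particle sizes differ too.

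Does the larger spot at least match the signals? NIST 612 has roughly 35 µg/g boron, so the coral should give around four times the intensity at equal ablation depth. Neither signal nor loading is matched.

An offset of several tenths of a per mil seems plausible, and nothing in the plan measures it. Only needing to exceed the cutoff would help if I knew the bias was negative, but its sign depends on plasma conditions and ablation behaviour. The powder could be above the cutoff, or slightly below it and reading high.

I wouldn't buy on this result alone. I'd first rerun it against a pressed carbonate reference with a known solution δ11B, using identical spots and laser settings, and buy only if the lower confidence limit, including the reference uncertainty, still clears the cutoff.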